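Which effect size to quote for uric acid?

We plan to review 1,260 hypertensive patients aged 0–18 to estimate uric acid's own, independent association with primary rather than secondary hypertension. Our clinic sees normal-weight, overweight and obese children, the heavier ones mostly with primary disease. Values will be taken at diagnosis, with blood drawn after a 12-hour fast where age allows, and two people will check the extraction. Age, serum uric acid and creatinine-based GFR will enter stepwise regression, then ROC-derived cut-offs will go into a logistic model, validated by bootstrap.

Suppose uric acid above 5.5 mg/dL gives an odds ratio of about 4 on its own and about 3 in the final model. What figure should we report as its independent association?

An independent odds ratio should compare children who differ in uric acid but are otherwise alike in the factors that predict their diagnosis. Here the primary and secondary groups also differ in body weight, which is absent from the model. Adiposity raises uric acid through increased production and reduced renal excretion associated with insulin resistance, and the heavier children in this clinic mostly have primary disease. A value above 5.5 mg/dL therefore partly identifies obesity.

Adjustment for age and GFR does not cancel this, since children of the same age and kidney function can differ greatly in adiposity. Fasting and duplicate extraction improve the measurements, while the bootstrap simply reproduces the same confounding in each resample. The fall from 4 to 3 reflects only the variables that were entered.

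The omission could be large. As a rough illustration, suppose that obesity is present in 60% of high-urate and 25% of low-urate children with secondary hypertension, and multiplies the odds of primary disease by six. That alone produces an odds ratio of about 1.8, reducing an apparent 3 to about 1.7. Stronger links could explain nearly all of it, although a real residual association remains possible.

Sex is a further omission, because uric acid rises in boys at puberty and adolescent boys are often overrepresented in primary hypertension. This probably matters less than adiposity, but a single threshold across ages 0 to 18 leaves it uncorrected.

Neither 4 nor 3 should be reported as the independent association. The value of 3 can be described only as adjusted for age and GFR, assuming both were retained, and it is probably an overestimate. Extract height and weight at diagnosis, then refit with BMI z-score (weight-for-length in infants), sex, age and GFR forced into the model, preferably keeping uric acid continuous. Report that estimate with its confidence interval, checking it within weight categories. Its size cannot be determined from the present figures.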